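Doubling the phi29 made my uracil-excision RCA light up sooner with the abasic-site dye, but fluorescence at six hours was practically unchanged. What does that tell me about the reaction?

Polymerase limits the early rate, but something else sets your six-hour signal. Assuming both curves have flattened by then, you're simply reaching the same ceiling sooner. These are the likeliest limits:

1. The dye is used up. This is my first guess if it's well below your dUTP concentration, and more dye should raise the plateau.
2. Synthesis stops because nucleotides run out or pyrophosphate ties up the magnesium. More nucleotides with matching magnesium fix the former, and including inorganic pyrophosphatase prevents the latter.
3. The detector is saturated. Suspect this if the traces flatten abruptly at an identical value, and reread at lower gain.

To separate the chemical causes, split a finished reaction and add dye, nucleotides plus magnesium, or an equal volume of buffer. Follow them for an hour or two, alongside a no-template control given the same extra dye. Whichever addition restarts the rise identifies your limit. If neither does, try fresh UDG, then a lower dUTP fraction in a new run, since crowded labels can quench each other. Titrate down to about 1% of the dUTP plus dTTP pool and compare at six hours, because low fractions start slower but can finish brighter.

Keep the original phi29 amount unless speed matters. If you're quantifying target, use time to threshold or an early reading, because different inputs may converge on that same plateau.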